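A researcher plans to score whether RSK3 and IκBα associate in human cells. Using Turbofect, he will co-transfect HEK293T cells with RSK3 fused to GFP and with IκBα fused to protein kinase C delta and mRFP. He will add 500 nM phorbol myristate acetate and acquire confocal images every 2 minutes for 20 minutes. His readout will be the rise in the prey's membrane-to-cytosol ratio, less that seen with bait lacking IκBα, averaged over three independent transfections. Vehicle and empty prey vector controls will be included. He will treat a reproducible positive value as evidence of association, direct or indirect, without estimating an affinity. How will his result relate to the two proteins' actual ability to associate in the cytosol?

Picture the bait being pulled to the membrane, taking any bound RSK3 along. At 500 nM, PMA should saturate that response within roughly 2–10 minutes, so our imaging covers it.

Could we run out of bait? PMA can trigger IκBα degradation, but that typically takes tens of minutes, and we have an overexpressed fusion, roughly micromolar, against perhaps tenfold less endogenous protein. Most would have to vanish within minutes to erase the signal. Late frames might weaken, but early recruitment should survive.

Would we see the bound fraction? In a cell of 7 µm radius, a 0.3 µm optical rim holds roughly an eighth of the volume. Moving just 10% of the prey there raises rim brightness substantially. Fast exchange is no obstacle, because RSK3 can rebind the concentrated bait.

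Could the tags create the movement? They would have to do so only when IκBα is present. GFP and mRFP have no appreciable mutual affinity, empty prey tests for GFP recruitment, and our subtraction removes attraction to PKCδ or PMA-driven movement of RSK3 itself. Tags could obstruct binding, but that would weaken a positive.

We can therefore read a reproducible positive as he intends: the proteins can associate, directly or indirectly, at these expression levels under PMA. A null would not exclude weak association.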